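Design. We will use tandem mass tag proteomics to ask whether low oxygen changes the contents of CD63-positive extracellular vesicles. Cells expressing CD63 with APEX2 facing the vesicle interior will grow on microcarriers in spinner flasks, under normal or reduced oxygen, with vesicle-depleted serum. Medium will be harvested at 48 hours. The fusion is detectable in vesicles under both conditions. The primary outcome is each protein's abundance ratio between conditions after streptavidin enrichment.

Labelling will take place on isolated vesicle pellets, and no reagent will enter the flasks. Dosing a whole culture risks tagging only the cells, however thoroughly the vesicles are concentrated later. Reporter ions would still yield ratios, but those could simply compare background with background.

Each harvest will be spun for 10 minutes at 300 × g and 20 minutes at 2,000 × g, ultrafiltered to one tenth of its volume, and divided for polymer precipitation. One unlysed pellet will sit undisturbed in 500 µM biotin-phenol for 30 minutes before a one-minute pulse of 1 mM H2O2. Its partner will receive no peroxide. Both will be quenched (10 mM ascorbate, 5 mM Trolox, 10 mM azide), washed, and lysed in quencher-supplemented RIPA.

This workflow is unvalidated for spinner cultures, so inclusion will require a clearly stronger streptavidin smear in the treated pellet than in its partner. Cell labelling will not count as evidence. Partners will occupy their own reporter channels, and oxygen effects will be estimated only for proteins enriched above them. Changes will be interpreted as possible differences in packaging.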